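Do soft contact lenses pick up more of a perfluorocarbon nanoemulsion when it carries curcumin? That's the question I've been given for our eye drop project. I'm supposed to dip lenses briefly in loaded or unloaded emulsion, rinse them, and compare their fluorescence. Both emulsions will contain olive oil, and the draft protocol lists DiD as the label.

First I'll compare the emulsions themselves, making duplicate loaded and unloaded batches on one day from one dye stock, otherwise identical and stored together. I'll read them side by side, neat and diluted twofold in water through 1:16.

Distant spectral peaks don't guarantee equal brightness. DiD emulsions can be dimmer with curcumin, which would look like less pickup, while DiR stays comparably bright. That's a narrowly tested result, and my recipe could differ. I'll start with DiR and dip lenses only when the signal ratio is 1 within batch variation.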